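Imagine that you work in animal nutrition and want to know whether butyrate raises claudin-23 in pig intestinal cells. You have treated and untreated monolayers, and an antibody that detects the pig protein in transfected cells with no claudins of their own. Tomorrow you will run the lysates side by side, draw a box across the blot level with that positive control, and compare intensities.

Now, what told you where to draw the box? It was a cell making one claudin in isolation. An epithelium makes several, and they form assemblies that SDS sometimes fails to separate. Native claudin-23 in human T84 cells can appear around 130 kDa, while the transfected protein sits around 32. Your box could contain nothing but background.

Please don't just move it to 130. That number has only one cell line and one antibody behind it, and the pig protein might run as a monomer.

Instead, let depletion place the box. Load your pig cells with a non-silencing control and two separate knockdowns, matched for confluence and differentiation. Keep the membrane whole and image from roughly 15 to 250 kDa. Measure whichever bands weaken in both knockdowns, and check that staining at the junctions weakens too.

If the band is high, divide its mass by the monomer's. Dividing 130 by 32 gives about four, which suggests a tetramer without proving one, since other claudins may be included and membrane proteins migrate oddly.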